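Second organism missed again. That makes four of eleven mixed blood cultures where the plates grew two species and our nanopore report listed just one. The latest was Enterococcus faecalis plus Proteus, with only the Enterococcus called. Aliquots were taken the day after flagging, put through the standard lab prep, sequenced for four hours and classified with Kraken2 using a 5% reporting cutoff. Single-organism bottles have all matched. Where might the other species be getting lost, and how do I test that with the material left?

Most likely it's falling below your 5% cutoff or being lost in the prep. Check the unfiltered Kraken2 reports first, at genus level too, excluding human reads from the denominator. Confirm any Proteus by mapping: genome-wide coverage well above the blank supports lowering the cutoff, once validated.

If it's barely there, suspect the prep, particularly any host depletion. Gram-negatives damaged by standing, antibiotics or detergent lose their DNA to DNase and washes. Extract leftover broth with and without that step, and compare by qPCR or sequencing. Positive bottles rarely need depletion, as their DNA is usually mostly microbial, so you can probably switch to extracting untreated broth with an inhibitor-removal kit and filtering human reads afterwards. If other misses were Gram-positive, try bead beating.

If both extracts are low, it was probably outgrown, and swarming exaggerates Proteus on plates. Test a 1:1 mix of the isolates to check recovery, sample at flagging, and keep subculturing as backup.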